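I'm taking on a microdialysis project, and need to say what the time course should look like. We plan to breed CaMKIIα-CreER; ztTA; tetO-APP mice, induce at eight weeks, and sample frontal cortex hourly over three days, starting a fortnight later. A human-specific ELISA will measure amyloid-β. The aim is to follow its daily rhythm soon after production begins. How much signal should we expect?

Background from the mouse's own peptide would be most people's first thought, but the human-specific assay deals with that. My difficulty lies upstream, where the thing I'm measuring comes out of a newly assembled series of switches. However well each performs in other settings, one that stays off here shuts down the lot, so my forecast has to include zero.

For us, no APP from the converter-driven responder means no human peptide. I could spend weeks blaming probe recovery for empty samples.

In fact, a flat trace at the assay's floor is my best guess. The CAG promoter and reporter record make ztTA attractive, but paired with neuronal CreER and tetO-APP it gives no detectable cortical transgene. The evidence is slim, and why it fails is an open question. I'll ask to breed with ROSA-LNL-tTA, which reaches two to three times endogenous APP. Whichever line we use, no probes go in until cortex from about four induced triples shows human APP on a 6E10 blot, run with uninduced and nontransgenic controls and a positive lysate.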